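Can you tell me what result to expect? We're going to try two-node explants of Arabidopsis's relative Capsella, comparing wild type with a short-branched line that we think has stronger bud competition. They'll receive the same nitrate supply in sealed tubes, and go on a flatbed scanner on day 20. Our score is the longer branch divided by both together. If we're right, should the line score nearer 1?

Your prediction assumes that an inequality established early will still be there when you finally look. Systems keep changing in the meantime, and recovery can shrink an effect or remove it. In aquaria, antibiotics alter the water's bacteria, but samples taken after a week or two of clean water may show no clear disturbance.

If you're right, I'd expect the score to climb while the first branch elongates. Should that branch finish early, however, the other bud could be released and pull the score back towards 0.5. Your line might even fall below wild type, apparently refuting a correct idea. Some Arabidopsis genotypes show this catch-up, though for Capsella it remains something to check.

A low day-20 score can conceal strong competition, and means weak competition only if the buds extended side by side. Photograph the tubes daily against a scale, and plot both lengths and the score over time. Look for a score that peaks and declines as the second bud takes over, and count such explants in each line. You can add a comparison made before the leaders stop, but it isn't a validated correction, so present it alongside the individual growth curves.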